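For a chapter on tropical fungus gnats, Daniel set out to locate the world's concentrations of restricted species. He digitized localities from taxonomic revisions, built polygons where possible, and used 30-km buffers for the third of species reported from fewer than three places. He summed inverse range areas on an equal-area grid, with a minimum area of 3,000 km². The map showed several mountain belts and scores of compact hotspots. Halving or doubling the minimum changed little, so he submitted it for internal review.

Setting a minimum area near the buffer size and varying it twofold is what most analysts would try, but it cannot show that these hotspots are real. Across Daniel's three settings, a gnat caught at one site outweighs a species covering 100,000 km² by roughly 17 to 35 times. Since a single catch usually understates a range, all three maps can turn a productive Malaise trap into a hotspot. They agree because they share that fault.

The essential revision is much stronger damping. He should retain every species and replace the weight with **1/(A + c)**, where A is range area, beginning at **c = 60,000 km²**. This is around twenty buffers, comparable to the area a poorly known gnat might actually inhabit. The advantage above shrinks to 2.5 times, while very widespread species still count for little.

After summing the new weights by cell and selecting the top 10% of land, he should produce matching maps for 0, 5,000, 15,000, 30,000 and 120,000 km². The right choice is the least damping under which buffer-sized patches around trap sites mostly disappear and well-attested small centers hold. An excessive constant erases those too and leaves something close to richness. Because 60,000 has only visual support, with no check against true ranges, his own series must decide. The chapter should identify centers that come and go along it.

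He should then look for remaining agreement between his centers and smoothed record density. A random forest can estimate the effect, with log rarity as the response and density, climate, elevation, biogeographic realm and the rarity of better-known animals as predictors. He should tune it by spatial cross-validation and predict with density everywhere at its highest value. Centers that drop out need a caveat, and those that emerge are candidates for future trapping.

The map should be revised before the chapter names any hotspots.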